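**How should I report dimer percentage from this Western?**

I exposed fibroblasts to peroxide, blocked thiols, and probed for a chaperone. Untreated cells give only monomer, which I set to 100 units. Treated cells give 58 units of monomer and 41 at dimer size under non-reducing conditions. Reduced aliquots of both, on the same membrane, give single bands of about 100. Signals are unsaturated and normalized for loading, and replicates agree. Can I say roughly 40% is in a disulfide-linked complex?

This pattern arises when oxidation joins a protein to a partner through a disulfide, which survives SDS and slows migration until a reductant breaks it. A monomer band can also fade because a reversible modification keeps the antibody from binding. The warning sign for that is an upper band gaining far less than the monomer loses, and you would then need to reduce after separation to locate the missing protein.

Your signal is all accounted for. The monomer lost 42 units, the upper band gained 41, and the lane total of 99 matches the reduced aliquots. There is no sign of an appreciable hidden pool, so go ahead with standard densitometry.

Divide the upper band by the lane total: 41/(58 + 41) is about 0.41. Calculate this for each biological replicate and report the mean and spread, showing the reduced lanes alongside. Saying roughly 40% is reasonable. Describe the species as a dimer-sized disulfide-linked complex, since mobility alone cannot tell you whether the partner is a second copy of your chaperone.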